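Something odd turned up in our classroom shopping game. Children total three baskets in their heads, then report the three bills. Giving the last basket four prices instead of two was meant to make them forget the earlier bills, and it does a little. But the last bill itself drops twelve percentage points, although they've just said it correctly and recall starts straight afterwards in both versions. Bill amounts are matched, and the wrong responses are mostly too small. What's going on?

Children tend to recall answers to multi-step sums worse even with no extra delay, and my best bet is that yours are recalling a running subtotal. Adding 3, 4, 2 and 5 produces 7 and 9 on the way to 14, whereas adding 6 and 8 produces only 14. Those subtotals are recent, belong to the same basket and are always too small. Saying the bill correctly doesn't erase them, and they may compete with it at recall, especially if the other two bills are reported first.

That explanation isn't certain, so check the errors you already have against each trial's subtotals, particularly the total after three prices. Compare that match rate with the rate after shuffling errors among trials with similar bills, since some will match by chance. If errors instead match individual prices, those are intruding, and having children say "the bill is fourteen" may help the total stand out.

A less likely contributor is that children spend longer struggling to retrieve the earlier bills, leaving the last one waiting. Ask for the last bill first on some trials. If the gap disappears, the loss arises while they report the others.

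For the next version, keep every basket at two prices and create the delay with a few seconds of colour naming just before the last basket. That ages the earlier bills without adding competing numbers. If you keep four prices, analyse the last bill separately, so that the cost of its own longer sum isn't counted as an effect of delay, and bear in mind that the earlier bills' drop could also reflect interference.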